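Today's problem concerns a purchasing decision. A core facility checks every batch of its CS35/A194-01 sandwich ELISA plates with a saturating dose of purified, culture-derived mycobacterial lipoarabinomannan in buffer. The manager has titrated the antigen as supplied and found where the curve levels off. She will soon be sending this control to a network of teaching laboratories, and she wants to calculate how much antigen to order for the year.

Before she multiplies dose by wells, she should lower the dose. Native antigen carries esters, including succinate, that probably obstruct antibody binding. Mild base can cut the saturating concentration nearly tenfold. It also destroys the lipid anchor, which direct coating needs but antibody capture can spare.

Have her try two hours in 0.25 N NaOH at 37 °C, followed by neutralization and desalting. The evidence is narrow, so she should retitrate against untreated material at matched carbohydrate. Her order is then the new saturating concentration times total well volume, divided by fractional recovery.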